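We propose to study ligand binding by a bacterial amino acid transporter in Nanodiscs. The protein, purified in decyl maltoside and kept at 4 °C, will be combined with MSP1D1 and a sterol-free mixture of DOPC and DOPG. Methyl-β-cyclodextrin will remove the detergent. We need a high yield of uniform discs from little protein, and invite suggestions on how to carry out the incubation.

Reviewer's comment: Cyclodextrin's appetite for cholesterol is the obvious concern, but these membranes contain none. More relevant is that assembly will be set off almost at once, in material coming straight from the cold. A structure formed during a rapid change can be only as orderly as its parts have time to make it, and cooling slows them.

In the related system of C12E8 with DOPC or DOPS, cool reactions give fewer and less regular discs, probably because lipid exchange trails detergent capture. Whether this detergent and lipid blend behave alike needs checking. If so, staying at the storage temperature would waste scarce transporter.

The applicants should therefore not choose a temperature merely because it exceeds the lipids' phase transition, nor rely on a long incubation. I recommend starting from 5 minutes of prewarming and 10–15 minutes of assembly at 30 °C, followed by chilling. They should first compare empty discs made at 4, 20 and 30 °C over several incubation times, judging peak height and width by absorbance at 280 nm. An aliquot of transporter can then establish the lowest temperature that gives a sharp peak while preserving ligand binding.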